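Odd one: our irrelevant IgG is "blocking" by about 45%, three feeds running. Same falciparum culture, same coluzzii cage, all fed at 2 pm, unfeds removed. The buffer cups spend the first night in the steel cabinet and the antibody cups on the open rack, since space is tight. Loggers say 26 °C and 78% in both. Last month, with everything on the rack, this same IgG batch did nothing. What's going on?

My best bet is light. Your buffer cups spend the first night in a dark cabinet while the antibody cups get the room's lighting, so treatment and location are completely confounded. Keeping coluzzii dark around an afternoon feed can raise both oocyst prevalence and intensity, and feeding together and removing unfeds won't cancel that. After a 2 pm feed, your rack cups get hours of light that the buffer cups miss. The cabinet is probably boosting your controls, which would explain why the IgG did nothing when everything shared the rack. The mechanism is unknown, and it isn't certain that darkness after the meal is enough by itself.

To check, split one blood mix into buffer and IgG, and put both treatments in both places, ideally with two cups per combination and 25 to 30 guts per cup, counted blind. If counts follow location, the IgG is cleared. Add a pair of buffer cups in a ventilated, lightproof box on the rack. If those match the cabinet, darkness is the explanation. If they match the rack, look at draughts, vibration or people passing, and put a logger inside a cup, since the shelf reading can miss local warming or drying.

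Should the reduction follow the IgG in both places, suspect a change in storage, such as contamination or aggregation. Try a fresh aliquot, buffer-exchanged into exactly what the controls receive, and check that both groups get the same added volume and time at 37 °C before feeding.

From now on, give every cup the same lighting before, during and after the feed, with positions randomised. If the cabinet won't hold them all, use the rack for everything, or identical dark boxes with treatments mixed among them. Check that the boxes hold 26 °C and your usual humidity.

Any test antibodies in those three feeds will have looked too potent against buffer. Recalculate them against the irrelevant IgG that shared their rack, and repeat any that matter. Don't simply subtract the 45%.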